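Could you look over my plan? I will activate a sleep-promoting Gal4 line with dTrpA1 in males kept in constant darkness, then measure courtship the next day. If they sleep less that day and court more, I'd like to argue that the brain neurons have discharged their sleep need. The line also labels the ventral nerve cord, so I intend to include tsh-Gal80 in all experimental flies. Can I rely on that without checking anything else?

Yes, tsh-Gal80 suppresses cord expression, and yes, it can separate the phases. With one sleep-promoting driver, males under your lighting conditions still gain plenty of sleep but no longer show the next-day drop. That has not been established for other drivers or for courtship, so you do need checks. Using only Gal80 flies would also conceal whether your line's drop requires the repressed cells.

Run males with and without Gal80 together, each with parental controls. Give them a baseline day at 22°C, 24 hours at 29°C and a recovery day at 22°C. Record sleep in one cohort and test courtship in identically treated siblings. Confirm cord suppression and brain sparing by GFP imaging at fixed confocal settings.

Compare baseline-corrected sleep effects directly for each phase, and go on to interpret recovery only if induction is comparable. A drop that persists leaves reduced sleep need open as an explanation. If it shrinks, report that Gal80-sensitive cells contribute, drop it from your sleep-need argument, and base your claims about courtship on the Gal80 males.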